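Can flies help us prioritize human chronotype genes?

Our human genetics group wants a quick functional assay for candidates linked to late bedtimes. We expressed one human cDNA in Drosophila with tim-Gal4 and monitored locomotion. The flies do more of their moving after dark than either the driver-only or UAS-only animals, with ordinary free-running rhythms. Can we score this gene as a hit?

Not yet. With tim-Gal4, even an irrelevant protein can shift day/night activity while period and rhythm strength stay normal. Neither of your controls makes a Gal4-driven protein, so neither can reveal this.

Cross the same driver to UAS-lacZ and UAS-luciferase, matching background, copy number and ideally insertion site. Record them alongside your candidate and all parental controls. Compare each fly's (day − night)/(day + night) activity across genotypes. Score a hit only if the candidate consistently differs from both unrelated proteins and its parental controls. Until then, list its specificity as unresolved.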